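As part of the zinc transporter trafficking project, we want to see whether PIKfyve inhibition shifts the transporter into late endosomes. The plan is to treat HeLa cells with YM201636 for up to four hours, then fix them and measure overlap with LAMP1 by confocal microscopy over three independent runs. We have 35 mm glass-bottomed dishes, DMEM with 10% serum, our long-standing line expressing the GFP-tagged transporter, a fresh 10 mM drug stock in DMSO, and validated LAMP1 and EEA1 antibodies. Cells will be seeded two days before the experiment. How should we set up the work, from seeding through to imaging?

For a shift to show, the drug has to work, the transporter has to move within four hours, and the compartments have to remain recognisable. Drug activity should be easy to confirm, since YM201636 at around 800 nM normally produces obvious vacuoles even in serum. We therefore have no reason to starve the cells, which would itself disturb trafficking and zinc supply. We are less sure of the transporter's pace, so a negative result will apply only to this window.

Acid quenching could hide a lumen-facing GFP in live cells, but fixation and neutral buffer remove the pH gradient. The more plausible risk is that swelling changes the measured overlap without any protein moving, because crowded puncta become large, resolvable rings. The fraction of cellular GFP on LAMP1-positive structures should be less sensitive to this than pixel correlation, and EEA1 will show whether those structures also have early endosomal character.

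We will seed about 100,000 cells per dish in 2 mL of complete DMEM, aiming for 60 to 70% confluence two days later. We will dilute the stock to 0.8 mM in DMSO, then 1:1,000 into warm medium, and stagger treatments of one, two and four hours to finish together with a four-hour 0.1% DMSO control. After noting vacuolation, we will fix in warm 4% formaldehyde for 15 minutes, then block and stain in BSA with 0.05% saponin, detecting LAMP1 in far red and EEA1 in red. With the cells in PBS, we will collect sequential confocal stacks through a 63× oil objective at fixed, unsaturated settings, choosing about 30 cells per condition without viewing the overlap. Our readout will be the fraction of each cell's GFP within LAMP1-positive structures, rims included, with EEA1 scored alongside and the three run means serving as replicates.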